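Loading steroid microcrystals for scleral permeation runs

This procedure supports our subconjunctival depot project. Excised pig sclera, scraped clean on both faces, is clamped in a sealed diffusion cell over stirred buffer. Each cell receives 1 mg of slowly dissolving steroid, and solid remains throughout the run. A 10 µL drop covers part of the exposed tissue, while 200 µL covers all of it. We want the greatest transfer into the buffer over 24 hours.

1. Check for competing routes of loss. In living eyes, a compact depot can outperform a dilute one, possibly because spreading increases removal by conjunctival blood and lymph. This sealed, bare sclera has neither circulation nor a needle track to leak through, so the usual area reasoning applies.

2. Load 200 µL and distribute the crystals evenly. While the solid keeps the fluid near saturation, transfer rises roughly with the area covered.

3. Sample the receiver and replace the buffer as usual, because accumulating drug would weaken the gradient.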